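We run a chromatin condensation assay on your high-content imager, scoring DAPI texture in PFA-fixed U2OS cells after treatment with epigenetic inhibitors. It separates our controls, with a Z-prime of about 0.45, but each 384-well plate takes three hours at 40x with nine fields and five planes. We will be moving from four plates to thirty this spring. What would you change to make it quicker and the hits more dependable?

I'd move to 20x with four fields and one autofocused plane, using water immersion if available. Each field covers four times the area, so you would sample more cells with 4 images per well instead of 45. Expect roughly 25 to 45 minutes per plate, depending on focusing and stage overhead, which brings thirty plates down from 90 hours to under a day.

The risk is losing fine texture, so test it first. Reanalyze your existing images using one plane and fewer fields, then image a control plate at 20x without binning, rescaling the texture filters to the new pixel size. Include a dose series, because strong controls can separate even when weak hits are lost. If 20x falls short, keep 40x with one plane and four or five fields. If focus is the weak point, project three planes.

For dependability, a Z-prime of 0.45 is workable, and analysis is the cheapest place to improve it. Apply flat-field correction, exclude blurred, mitotic and apoptotic nuclei, and take well medians, ideally from 500 or more cells. Combine a few features, such as DAPI coefficient of variation, granularity and Haralick contrast, and validate that score on a separate plate. Track cell count, nuclear area and integrated DAPI alongside it, since epigenetic inhibitors often cause arrest or death, both of which change texture.

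At thirty plates, batch variation will matter more. Keep seeding and fixation times consistent, use one DAPI batch at about 1 µg/mL, and store plates sealed, dark and cold, warming them before imaging to limit focus drift. Spread at least 16 wells of each control across every plate and normalize to that plate's DMSO wells. Resting freshly seeded plates at room temperature for 45 minutes reduces edge effects.

Call hits at a robust z-score beyond ±3 in independent duplicates, then confirm them by dose response with your original 40x stacks.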